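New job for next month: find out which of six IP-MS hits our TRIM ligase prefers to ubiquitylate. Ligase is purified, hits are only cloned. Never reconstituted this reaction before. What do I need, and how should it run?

I'd establish ligase activity first, then compare all six in matched time courses. Buy E1, UBE2D1 or UBE2D3, UBE2N/UBE2V2, UBE2W and untagged ubiquitin. His6-ubiquitin might slow some hits more than others and skew the ranking, so if you must use it, check it against untagged for each hit. Start purifying the hits now, with the same small tag so one antibody detects them all.

For 20 µl reactions, use 100 nM E1, 1 µM E2, 0.5 µM TRIM, 50 µM ubiquitin and 1 µM substrate in 50 mM HEPES pH 7.5, 100 mM NaCl, 5 mM MgCl2 and 0.5 mM TCEP. Avoid EDTA, which strips RING zinc. Start with 2 mM ATP at 37 °C and stop samples in reducing buffer at 0, 5, 15 and 60 minutes.

Check autoubiquitylation without substrate first. UBE2D is the usual starting point, but some TRIMs need UBE2W to prime and UBE2N/UBE2V2 to extend. Then rank the hits by loss of the unmodified band over three runs, since smear brightness also reflects chain length. Include no-ATP and no-ligase controls, plus a known substrate if there is one.

Hits that won't purify can be translated in vitro, or immunopurified from HEK293 cells if they need modifications or partners. Confirm the winners in cells against a RING-dead TRIM, bearing in mind that some hits may simply be binding partners.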